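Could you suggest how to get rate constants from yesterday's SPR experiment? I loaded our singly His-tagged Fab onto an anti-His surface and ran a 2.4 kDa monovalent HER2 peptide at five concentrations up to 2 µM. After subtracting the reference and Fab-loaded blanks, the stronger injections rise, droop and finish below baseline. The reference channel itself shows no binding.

Peptide binding may be releasing Fab, which peptide-free blanks cannot correct. Fab is so heavy that slight losses skew a global 1:1 fit, so analyze each phase separately.

Stop association before the droop, fit R = Req × (1 − exp(−kobs × t)), and take ka from the slope of kobs versus molar concentration. Restart time at the injection's end and fit R = A × exp(−kd × t) + offset, permitting negative offsets. Calculate KD = kd/ka.

This correction is unvalidated, so vary the windows and use biotin capture if the answers change.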